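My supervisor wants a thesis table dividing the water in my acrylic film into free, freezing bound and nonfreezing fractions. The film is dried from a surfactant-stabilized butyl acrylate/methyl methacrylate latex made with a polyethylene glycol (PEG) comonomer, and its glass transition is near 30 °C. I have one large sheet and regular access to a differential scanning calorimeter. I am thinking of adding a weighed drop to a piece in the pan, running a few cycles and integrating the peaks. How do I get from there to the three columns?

The detail that matters is that I'm starting from a dried film, and one with PEG in it. These acrylics take up water over days, and a PEG version can still be gaining at around day ten. A drop and a few cycles would give no freezing bound water peak even at −60 °C. I would put a misleading zero in the middle column, and my total bound water would be roughly 15–50% below what a week's immersion gives.

So the table has to be built this way.

1. I'll cut samples and companions from the sheet and note their dry masses.
2. All of them will sit in excess water for about a week, and I'll weigh the companions each day.
3. At loading I'll weigh each sample again. Its gain over the dry mass is total water, W.
4. I'll scan between −60 and 60 °C at 5 °C/min and integrate the cooling peaks.
5. The peak near −20 °C gives free water, F, and the one near −45 °C gives freezing bound water, B. For each mass, I'll divide the heat released by water's enthalpy of crystallization at that temperature, recording the values I use.
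6. Total bound water is W − F, and nonfreezing water is W − F − B. My three columns are F/W, B/W and (W − F − B)/W.

Is a week sure to work? For this family of films, I can rely on it to reveal the cold peak, provided I cool far enough. I can't rely on it to bring a PEG-containing film to equilibrium. That is what the companions are there to check. If they are still getting heavier on loading day, my fractions describe the film after seven days in water, and the thesis must not present them as equilibrium fractions.

I'll start the soak on Monday, scan the following Monday, and write the immersion time into the table heading.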